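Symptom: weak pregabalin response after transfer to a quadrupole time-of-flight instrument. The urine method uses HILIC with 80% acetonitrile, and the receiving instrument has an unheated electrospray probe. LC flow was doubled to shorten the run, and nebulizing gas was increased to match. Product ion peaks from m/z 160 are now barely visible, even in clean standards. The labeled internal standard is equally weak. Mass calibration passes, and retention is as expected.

The signal may have moved to [M+ACN+H]⁺ at m/z 201. In an unheated, acetonitrile-rich spray, both changes can favor this solvent adduct. Adding still more gas may increase total signal while removing what remains at 160.

1. Inject a standard through the column in full-scan mode. Flow injection can exaggerate the share of [M+H]⁺.
2. Record absolute intensities at 160 and 201 across several nebulizer and pump settings.
3. Increase drying gas and inlet temperature within their limits. This may recover only part of the protonated ion, while cutting acetonitrile substantially sacrifices retention.
4. If 201 stays larger, select it as the precursor. Use fragments of pregabalin itself, since acetonitrile loss alone is less selective.
5. Follow the internal standard's adduct too, calibrate on area ratios, and hold the source conditions constant.
6. If the method must retain 160, reduce both flows.

This behavior has been characterized for very few compounds and sources. Test both precursors in spiked urine at your required limit, accepting bias within ±20% and CV up to 20%, and retain whichever performs better.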